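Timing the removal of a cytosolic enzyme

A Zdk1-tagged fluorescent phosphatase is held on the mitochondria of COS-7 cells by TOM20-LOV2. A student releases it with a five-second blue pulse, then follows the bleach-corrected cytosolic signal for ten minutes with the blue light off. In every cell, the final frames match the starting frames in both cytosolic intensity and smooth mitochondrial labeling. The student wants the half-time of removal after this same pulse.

An ordinary decay fit is appropriate here. For each cell, set time zero at the end of the pulse and fit

F(t) = P + A exp(−kt),

leaving the plateau P, amplitude A and rate k free. Inspect the residuals, calculate the half-time as ln(2)/k, and report its distribution across cells.

Such measurements become misleading when cargo leaves mitochondria normally but cannot get back. The plain TOM20-LOV2 anchor tends to aggregate, so cytosolic signal can stay high long after LOV2 has reverted to its dark state. A pooled curve may then blend cells that recover with cells that do not. That situation calls for a redesigned anchor and for sorting cells by recapture.

The student's final frames rule this out. Every cell regains its starting cytosolic level, and its cargo is back on smoothly labeled mitochondria. There is therefore no reason to change the anchor or exclude cells for failed recapture. The fitted half-time can be reported as it stands for this cargo and this pulse length.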